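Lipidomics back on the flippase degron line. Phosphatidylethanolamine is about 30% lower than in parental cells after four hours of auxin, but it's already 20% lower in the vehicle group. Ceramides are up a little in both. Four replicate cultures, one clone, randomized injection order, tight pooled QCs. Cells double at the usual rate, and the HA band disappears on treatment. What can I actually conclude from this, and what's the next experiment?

You can conclude that this clone has less phosphatidylethanolamine (PE) than parental cells, but not yet that flippase loss causes it. The relevant comparison is auxin versus vehicle, a drop of about 12%, which needs its own confidence interval and could reflect auxin itself. The ceramide rise also precedes treatment. Your QCs argue against analytical drift, but four cultures still represent one clone.

My first suspect for the baseline shift is leaky degradation, especially with wild-type TIR1, followed by a tag that impairs function or trafficking, then clonal variation. Normal growth excludes none of these.

Next, blot untreated tagged cells with and without TIR1. Less HA with TIR1 indicates leakiness, best fixed with OsTIR1(F74G) and 1 µM 5-Ph-IAA. Then run targeted PE and ceramide measurements on parental, TIR1-only, tag-only and two more degron clones, with vehicle or auxin for 4 and 24 hours. A shift in tag-only cells argues for moving the tag, while one confined to your original clone suggests clonal variation. If you have no other clones, test rescue with untagged flippase.

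If the tag looks responsible, it may be holding much of the flippase in the ER or Golgi, where auxin could still remove it. To check, stain untreated cells for HA and compartment markers alongside a knock-in carrying HA alone, which is less likely to disturb trafficking.

Include a transport assay, because flippases move lipids between leaflets and total PE can miss a large defect. For a plasma membrane flippase, measure NBD-lipid uptake with BSA back-extraction at about 15°C to limit endocytosis, or stain live cells for exposed PE with duramycin or phosphatidylserine with annexin V.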